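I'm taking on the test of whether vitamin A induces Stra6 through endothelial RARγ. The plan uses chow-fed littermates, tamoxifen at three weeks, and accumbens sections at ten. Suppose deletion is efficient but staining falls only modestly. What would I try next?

The response would already be running when I intervened, and organisms keep traces of how they were housed and fed. Seedlings held longer in assay wells later show weaker daily rhythms under the same recording conditions, for reasons nobody knows.

My holding condition is vitamin A-rich chow. Stra6 induced before deletion lasts for weeks, probably as stable protein, and I could mistake it for receptor independence. Waiting longer might not help.

I'd reverse the order, inducing only after deletion. The next dams would go on vitamin A-free food at embryonic day 14, with pups kept on it and monitored. Both genotypes would get 2 mg tamoxifen daily for three days at four weeks, then 14,000 IU/kg vitamin A at five. At six, with control staining restored, I'd compare induction over still-depleted littermates.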